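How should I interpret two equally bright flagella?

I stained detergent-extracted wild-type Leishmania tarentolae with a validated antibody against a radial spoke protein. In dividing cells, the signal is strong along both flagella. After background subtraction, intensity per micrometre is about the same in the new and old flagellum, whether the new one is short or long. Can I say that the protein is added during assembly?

Yes, report that your staining supports incorporation during assembly. Equal brightness needs further confirmation when it comes from a C-terminal fusion alone. In Trypanosoma brucei, such tagging can hide a late protein's preference for the older flagellum, perhaps by replacing the 3′ UTR or altering the protein's interactions.

You stained wild-type cells, so the gene and protein are unmodified and neither cause applies. There is no need to make tagged lines. Show your new-to-old ratios against new flagellum length, including the short flagella, and draw the usual conclusion.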